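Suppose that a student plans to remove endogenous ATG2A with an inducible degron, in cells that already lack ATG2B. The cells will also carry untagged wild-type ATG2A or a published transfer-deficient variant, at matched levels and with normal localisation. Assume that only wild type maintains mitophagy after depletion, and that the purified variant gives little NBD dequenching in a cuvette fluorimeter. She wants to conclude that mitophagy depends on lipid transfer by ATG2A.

**1. Does the fluorimeter trace justify her conclusion?**

No. ATG2A holds membranes together as well as moving lipid between them, and poor tethering can itself reduce dequenching. Practical experience says to expect such variants to have a tethering defect in vitro. Acute depletion does nothing to separate the two activities.

**2. What should she add?**

She should follow absorbance at 405 nm in the same liposome reactions that she uses for fluorescence, comparing variant, wild type and no protein at several concentrations near 250 nM. A cuvette of protein without liposomes will reveal aggregation. This tells her how much tethering her own variant retains.

**3. How should she act on the result?**

Wild-type tethering with lost transfer supports her conclusion. If both activities are reduced, she should examine protein quality and retest both proteins with 100 nM WIPI4, which helps wild type but is unproven for these variants. Should tethering remain low, she reports that mitophagy may require transfer, with impaired tethering still an alternative explanation.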